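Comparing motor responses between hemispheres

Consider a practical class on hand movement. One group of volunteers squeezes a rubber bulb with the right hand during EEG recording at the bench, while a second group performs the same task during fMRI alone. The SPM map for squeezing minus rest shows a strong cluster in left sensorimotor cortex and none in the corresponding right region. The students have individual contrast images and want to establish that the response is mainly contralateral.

Most analysts would begin by extracting an average from each hand area and comparing the two, and here that is the correct choice. The approach can mislead when EEG is recorded inside the scanner, because the equipment may dim a patch of cortex until it falls outside SPM's default analysis mask. The contrast images then hold no estimates for that patch, and coverage must be restored before any comparison. In this class, however, the scanned volunteers wore no EEG equipment. That source of signal loss is absent, and standard preprocessing and quality checks are sufficient.

Select mirror-image hand regions from an anatomical atlas, independently of the activation map. For each scanned volunteer, calculate D = L − R, where L and R are the mean contrast estimates in the left and right regions. Test the average of D against zero and give its confidence interval. A reliably positive value supports contralateral dominance, as expected from the crossing of the motor pathways. Report both regional means as well, because a response below the map threshold need not be zero.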